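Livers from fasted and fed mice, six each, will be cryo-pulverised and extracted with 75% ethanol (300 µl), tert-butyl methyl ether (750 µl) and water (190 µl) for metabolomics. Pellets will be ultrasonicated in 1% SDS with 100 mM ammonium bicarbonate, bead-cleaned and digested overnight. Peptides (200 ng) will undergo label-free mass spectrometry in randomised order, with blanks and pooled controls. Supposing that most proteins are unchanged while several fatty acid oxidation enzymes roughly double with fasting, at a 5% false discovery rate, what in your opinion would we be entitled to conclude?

You would be entitled to conclude that fasting raises the abundance of those fatty acid oxidation enzymes roughly twofold, relative to total recovered liver protein, against a largely stable measured proteome. This fits the liver's established shift towards burning fat during fasting.

The step worth thinking about is the solvent extraction, since proteins could be lost to the liquid phases or fail to redissolve. However, ethanol and ether in these proportions precipitate the great majority of protein, and ultrasonication in 1% SDS is an effective way to recover it. Some small or very hydrophobic proteins may be under-represented, but both groups share that loss, so it largely cancels in the fasted-to-fed ratio. To create a false doubling, the procedure would have to recover several ordinary metabolic enzymes half as well from fed livers while leaving most other proteins unaffected. Fasted livers do contain more fat, but the ether removes it before the protein is redissolved. The extraction therefore gives no good reason to doubt the result.

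The rest of the design supports the comparison. Six mice per group is reasonable for detecting twofold changes, bead cleanup removes the SDS, and randomised injection keeps instrument drift from tracking treatment. Blanks and pooled controls allow carryover and precision to be assessed. A 5% false discovery rate means that about one in twenty hits may be false on average, but several enzymes from one pathway moving together are unlikely to be chance findings.

The measurement is of enzyme abundance, so it does not give the rate of fatty acid oxidation, and proteins called unchanged may have shifts too small to detect. Report the enzymes with their fold changes and adjusted p-values, and compare them with any acylcarnitines and ketone bodies measured in the matching extracts.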